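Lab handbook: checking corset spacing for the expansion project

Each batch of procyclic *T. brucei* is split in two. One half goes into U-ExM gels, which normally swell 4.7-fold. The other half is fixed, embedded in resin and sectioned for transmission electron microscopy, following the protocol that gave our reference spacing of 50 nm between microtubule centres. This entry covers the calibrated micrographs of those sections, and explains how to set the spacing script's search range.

Most people would start from the reference spacing, and here that is right. A broad preliminary search is needed after gel expansion, when the corset can enlarge more than the gel does. These sections were never expanded.

1. Choose corsets cut transversely, because oblique cuts can exaggerate spacing.
2. Centre the range on 50 nm, allowing for ordinary variation, because the structure and preparation match the reference.
3. Divide the limits by the calibrated pixel size to obtain pixels, since magnification is the only scaling involved.
4. Run the script and report the spacings directly, as no gel factor applies.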